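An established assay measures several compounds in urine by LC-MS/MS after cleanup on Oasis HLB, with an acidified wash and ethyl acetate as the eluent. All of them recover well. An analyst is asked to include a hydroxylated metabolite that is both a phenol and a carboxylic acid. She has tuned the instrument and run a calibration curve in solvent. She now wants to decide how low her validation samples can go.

1. Can she assume that the newcomer will recover about as well as the others?

No. In this procedure, some phenolic acids almost vanish while most compounds come through intact. About one tenth is a sensible provisional recovery. That estimate has little data behind it, and acidity alone does not predict failure, so she must measure it.

2. How should she choose the extraction?

She should test at least two sorbents, such as HLB and Bond Elut Plexa, with pooled urine. Each needs blanks, three pre-extraction spikes and three post-extraction spikes. Recovery equals 100 × pre-extraction area / post-extraction area. Every analyte belongs in the test, because a sorbent that rescues an acid can lose a polar neutral. A large loss calls for another sorbent or eluent, since extra standard cannot help real specimens.

3. When can she pick her lowest spike?

Once extraction is settled, she divides post-extraction area by solvent standard area to obtain the matrix factor. Multiplying this by fractional recovery predicts how much solvent signal survives. She picks a level accordingly and confirms its precision.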